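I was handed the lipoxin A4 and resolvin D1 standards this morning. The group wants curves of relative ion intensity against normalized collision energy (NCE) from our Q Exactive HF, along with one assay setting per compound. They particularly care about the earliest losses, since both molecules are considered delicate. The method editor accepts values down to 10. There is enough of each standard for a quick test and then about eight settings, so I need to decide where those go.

My instinct is to pack the settings between 10 and 18, but that is where mediator spectra on this instrument often stay constant. I could use up both vials recording one spectrum repeatedly. A floor on the applied energy would explain the behavior, though that is unproven, and I cannot assume delicate molecules are exempt.

The quick test will therefore be replicates at 10, 18 and 20. The figure of 18 rests on one instrument and one compound family, so each standard gets its own check. If 10 matches 18 within scatter, nothing goes between them. If they differ, I add low points. If 20 matches too, I search higher.

Assuming the edge is near 18, I will run 10, 18, 20, 22, 24, 27, 32 and 40. Then I will extract ions within 5 ppm and divide each by the summed intensity of its scan.

Leaving out points below the edge, I will fit each ion to

I(E) = s / [(E+δ)σ√(2π)] × exp(−[ln(E+δ)−μ]² / (2σ²)).

E is NCE, s sets the height, δ the shift, μ the position and σ the width. I need bounded Levenberg-Marquardt least squares, keeping σ and E+δ positive, from a grid of starting values. The lowest Akaike information criterion wins. The whole plateau counts as one energy, which leaves me seven for four parameters. That is enough to fit.

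Next I will plot residuals against NCE and inspect both ends for trends. Dense Orbitrap data generally stay within 0.1, which gives me a rough yardstick.

My report will show predictions only above the edge. If a fragment already beats the precursor on the plateau, I will call that crossover unresolved. For each assay setting, I will multiply the fitted curves of the wanted fragments and take the maximum within the trusted range.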